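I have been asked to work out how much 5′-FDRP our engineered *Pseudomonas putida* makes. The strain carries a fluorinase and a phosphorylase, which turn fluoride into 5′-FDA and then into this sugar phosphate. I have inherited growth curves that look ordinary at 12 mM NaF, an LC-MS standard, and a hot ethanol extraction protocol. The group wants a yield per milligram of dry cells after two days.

My instinct is to extract pellets, since phosphates cross bilayers poorly. But that assumes intact membranes, and fluoride can damage them while growth looks normal. I should expect most of the 5′-FDRP in the medium, so I will calibrate there at submicromolar levels.

I will collect supernatant, wash, and pellet before adding fluoride and at 2, 24, and 48 hours. Spiking spare pellets before extraction will give me recovery, so that losses do not masquerade as release.

Each amount is concentration times volume divided by recovery, scaled to the same culture volume. My yield is the sum of all three divided by dry weight, and the extracellular share is the medium's amount over that sum. If the pellet is below the quantification limit, I will substitute that limit and call the share a lower bound.

The evidence for this split is narrow, so my own fractions must confirm it. At 24 hours I will also compare propidium iodide staining per unit cell density with NaF, equimolar NaCl, and no salt, including a nonproducer. Even clear damage would leave export possible.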